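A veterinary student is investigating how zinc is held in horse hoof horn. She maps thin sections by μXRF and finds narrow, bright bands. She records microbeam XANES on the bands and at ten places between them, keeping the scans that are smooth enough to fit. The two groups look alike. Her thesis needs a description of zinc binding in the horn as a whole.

Question 1. The usual approach reads agreement on and off the bands as uniform binding. What is wrong with it?

Answer. Smooth scans require enough zinc, so those she kept may all come from enriched horn. The dilute remainder could contain most of the zinc in another form.

Question 2. Which comparison should she make?

Answer. She should compare the bands with broad-beam bulk XANES of matched, intact horn, keeping standards and calibration identical. Her overall description should follow the bulk fit. If her point spectra cannot be combined to match the bulk, she should suspect a missing pool or a preparation artifact. This tests the concern directly, which matters because its support is sparse and comes from plants.

Question 3. Suppose pixels in her sampled intensity range carry a share w = 0.25 of the background-subtracted counts, and one species has fraction f = 0.8 there. What can she claim without bulk data?

Answer. Its overall fraction lies between w × f and w × f + 1 − w, or 20% to 95%. She can report local speciation and loading, but must leave the whole horn undetermined.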